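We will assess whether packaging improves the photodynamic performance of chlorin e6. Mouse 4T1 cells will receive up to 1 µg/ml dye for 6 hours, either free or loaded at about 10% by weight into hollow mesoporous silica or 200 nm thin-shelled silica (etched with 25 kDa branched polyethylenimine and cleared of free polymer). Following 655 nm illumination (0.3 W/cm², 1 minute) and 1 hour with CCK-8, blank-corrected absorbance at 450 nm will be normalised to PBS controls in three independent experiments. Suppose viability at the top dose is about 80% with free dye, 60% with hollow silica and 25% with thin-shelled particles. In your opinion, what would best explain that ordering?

Let's start with how much of everything the cells meet. At 10% loading, 1 µg/ml dye brings about 10 µg/ml of particles. Silica can damage membranes, but over six hours that usually takes considerably more, and chlorin e6 has little dark toxicity at this dose.

The etchant deserves a closer look, because polyethylenimine stays on the silica after washing and makes it cationic. Could it kill without light? If we allow roughly 10 to 20% of particle mass, we have 1 to 2 µg/ml of bound polymer. Substantial acute killing generally takes something nearer 10 µg/ml or more of free polymer, which we have removed. It might cost us a few points of viability, but is unlikely to explain the 35-point gap between carriers. Its more important effects are to hold the anionic dye and attach particles to cell membranes, promoting uptake.

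Now we take the medium, light and readout. Any serum binds free dye and limits its already modest entry, which is part of what packaging overcomes. Our 18 J/cm² exposure should barely warm such a weakly absorbing well. Dye absorption and silica scattering at 450 nm are small at these concentrations, and would raise apparent viability if left uncorrected. Cationic surfaces could bind the CCK-8 formazan, but there is far too little polymer to remove much. We are reading early metabolic activity, so eventual death may differ somewhat.

Our best explanation is therefore increasingly effective delivery of chlorin e6, giving more photodynamic damage. Free dye enters poorly, hollow silica carries more in by endocytosis, and the polymer-bearing thin shells deliver the most, close to vulnerable membranes. Reduced dye aggregation or easier singlet oxygen escape may contribute, although viability alone cannot apportion these. Measuring cell-associated dye would test the uptake explanation, and we would expect matched unilluminated wells to remain near control viability.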